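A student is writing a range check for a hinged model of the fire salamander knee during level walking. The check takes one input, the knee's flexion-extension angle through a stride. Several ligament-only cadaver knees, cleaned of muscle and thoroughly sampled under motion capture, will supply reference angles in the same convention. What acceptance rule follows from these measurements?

Only knee flexion-extension is being tested. Each manipulated cadaver yields angles its ligaments permit, so pooling gives a smallest angle L and a largest angle U. These make a usable bound provided ordinary walking lies between them.

That condition can fail for fire salamander hip extension, where a reading roughly 20° over calls for an alignment check before any rejection. For knee flexion-extension, both walking endpoints lie inside, and the knee's slight mismatches involve combined rotations. The student should therefore apply the usual rule, accepting a stride when L ≤ angle ≤ U throughout.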